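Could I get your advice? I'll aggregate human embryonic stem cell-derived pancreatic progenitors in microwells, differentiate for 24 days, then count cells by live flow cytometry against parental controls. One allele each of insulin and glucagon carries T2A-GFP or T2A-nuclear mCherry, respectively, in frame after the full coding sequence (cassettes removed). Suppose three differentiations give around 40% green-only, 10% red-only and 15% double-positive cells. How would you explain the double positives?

Fluorescent reporter counting works most simply in single cells with stable identities, where fluorescence has had time to match gene expression. Differentiating islet aggregates depart from that ideal in two ways, since their cells can change identity and must be dissociated before counting.

The first concern is that the reporters and hormones have different fates. T2A couples their translation, but the hormones enter secretory granules while the fluorescent proteins stay in the cell. A cell that has stopped making insulin could remain green for several days, given a rough GFP half-life of a day or more. To explain all the double positives this way, however, nearly a quarter of the fluorescent cells would need to have switched recently from one hormone to the other with almost no overlap, in all three differentiations. Stored hormone also persists after synthesis stops. Reporter carryover could therefore add some cells, particularly dim ones, but is unlikely to create the whole population.

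The second concern is that a green cell stuck to a red cell would register as double-positive. Yet 15% of events would require extensive pairing, involving more than half of all red cells. Ordinary singlet gating should leave a much smaller contribution. GFP and mCherry are also well separated spectrally, and parental cells define the autofluorescence background.

The likeliest explanation is that these are real insulin- and glucagon-coexpressing cells, a familiar product of stem cell pancreatic differentiation, and 15% is a plausible frequency. They represent about 23% of reporter-positive cells and 60% of red cells. Such polyhormonal cells are generally immature and tend to resolve into glucagon-only alpha cells, although this snapshot cannot establish their fate. Staining sorted cells for C-peptide and glucagon should show both in most of them, and ARX expression with little NKX6.1 would support an alpha-like identity.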